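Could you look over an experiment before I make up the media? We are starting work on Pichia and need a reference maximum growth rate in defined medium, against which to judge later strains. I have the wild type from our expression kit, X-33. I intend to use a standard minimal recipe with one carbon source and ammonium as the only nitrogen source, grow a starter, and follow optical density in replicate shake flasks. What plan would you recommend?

Add filter-sterilized L-histidine to both starter and flasks, beginning at 40 mg/L for 5 g/L carbon source. Your kit strain has an impaired His4 (C557G), so on ammonium alone you risk measuring its slow histidine synthesis.

Take hourly readings and calculate µ as the slope of ln(OD) over time while growth is exponential. Include a doubled dose, and increase further if it grows faster. Quote the supplement with your result.

If the reference must be wild type, order Y-11430 (CBS7435). Feeding histidine leaves X-33's other 70-plus mutations from GS115 in place.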